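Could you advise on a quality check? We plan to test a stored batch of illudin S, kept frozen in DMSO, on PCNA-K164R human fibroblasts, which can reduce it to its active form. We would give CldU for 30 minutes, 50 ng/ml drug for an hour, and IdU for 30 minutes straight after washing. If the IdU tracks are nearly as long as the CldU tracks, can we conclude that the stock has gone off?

Your check has a single cutoff, set very soon after exposure. Until enough time has passed, something that works slowly is indistinguishable from something that doesn't work. Microbiologists meet this when selecting E. coli on sulfonamides. Resistant colonies need about a week, so the customary two-day reading wrongly suggests that there are none.

Your nearly full-length tracks would be that empty plate. Even good illudin S causes only slight shortening in this mutant on your schedule, so you could throw away a sound stock and then distrust its replacement.

The drug's impact on forks goes on increasing for hours after you wash it out, probably because lesions form only after reduction. Leave CldU where it is, but rest the washed cells in drug-free, label-free medium for three hours before IdU. Don't trim that rest to keep the colors adjacent. Just measure them as separate populations, and run a DMSO control with the same gap. Its ratio of median IdU to CldU length should stay near one, while an active stock should clearly lower the ratio.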